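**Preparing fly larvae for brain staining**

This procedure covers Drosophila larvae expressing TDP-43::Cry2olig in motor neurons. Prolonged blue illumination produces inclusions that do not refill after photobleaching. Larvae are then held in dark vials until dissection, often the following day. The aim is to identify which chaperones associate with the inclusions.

Most people would trust the bleaching result and dissect whenever convenient. However, in worms, inclusions still immobile after six dark hours can dissolve around twelve, with fluorescence eventually becoming mainly nuclear.

1. Count inclusions after 0, 1, 6, 12, 16 and 24 dark hours, because findings vary between labs and flies may differ.
2. Use new larvae each time, because imaging can reactivate Cry2olig.
3. Subtract age-matched unlit counts to remove background.
4. Dissect while corrected counts remain near their starting value, because later brains may lack inclusions.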